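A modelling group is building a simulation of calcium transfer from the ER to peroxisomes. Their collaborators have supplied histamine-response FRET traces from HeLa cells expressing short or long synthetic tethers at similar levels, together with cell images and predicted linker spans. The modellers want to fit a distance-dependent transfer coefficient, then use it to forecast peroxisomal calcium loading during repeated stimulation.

Consider what produces each trace. Schematically,

response = F(N, T, P, A, g, C),

where N is native tethering, T is synthetic tether on peroxisomes, P is peroxisome position, A is contact extent, g is gap width and C is cytosolic calcium. Fitting against linker span assumes that only g changes. Yet a linker can change T and P at identical expression, while N can mask differences between constructs. The forecast would inherit these errors. Each term therefore requires a control.

Start with N. Combine control or ACBD5 siRNA with each tether and a non-bridging construct, giving six conditions. Deliver siRNA 72 hours, and tether and sensor plasmids 24 hours, before imaging. Confirm protein loss by immunoblot and detachment by increased peroxisome speed, tracking at 50 ms intervals before stimulation slows movement.

Next, constrain T and P. Record each cell's fraction of tether on peroxisomes and their distance from the nucleus. Retain the range where the constructs overlap in peroxisomal signal.

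Then separate the calcium sources. Apply 100 µM histamine without extracellular calcium, allow recovery, and add 1 mM calcium. Depletion should weaken the ER-release response while mostly preserving the entry response. Since rise = peak − preceding baseline, and tethers can lower baseline, report all three. Obtain C by repeating with a cytosolic sensor.

For each independent transfection, use the mean rises to calculate

I = (long − short) after depletion − (long − short) with control siRNA.

Test I against zero, judge rescue against the non-bridging construct, and check whether differences survive at comparable T and P.

Finally, measure g and A by electron microscopy. Fit a distance term only if g differs while T, P, A and C are comparable. Otherwise, give the simulation construct-specific coefficients.

Evidence for this design is limited, the matching is unvalidated, and no optimal gap is known. Estimate effects in a pilot before forecasting from them.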